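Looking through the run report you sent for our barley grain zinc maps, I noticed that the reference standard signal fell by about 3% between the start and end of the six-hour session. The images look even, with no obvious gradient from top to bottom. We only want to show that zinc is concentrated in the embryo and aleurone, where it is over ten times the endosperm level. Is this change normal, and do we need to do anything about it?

Yes, that is normal, and you don't need to correct or repeat anything. A 3% fall over six hours is good stability for laser ablation mapping, where sensitivity usually drifts a little as material builds up on the cones.

Your contrast is more than tenfold, so even in the worst case the drift would shift a ratio of 10 to about 9.7 or 10.3. That cannot affect the conclusion that zinc is concentrated in the embryo and aleurone, and the even images fit with this.

Use the maps as they are. In the methods, you could simply write, "The reference standard signal decreased by approximately 3% over the six-hour session, which was negligible relative to the differences between tissues."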